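Suppressing an activity seldom abolishes it, and the remainder grows with the supply of whatever drives it. A plant receptor engineered to prefer a synthetic chemical still answers weakly to high doses of its original hormone, probably because the pocket retains some affinity. Two supposedly independent switches then interfere.

Similarly, T7 promoters in bacteria keep expressing with saturating repressor, possibly because polymerase slips in after DNA replication. Stronger promoters and more polymerase give more leak, so assuming one common background exaggerates repression.

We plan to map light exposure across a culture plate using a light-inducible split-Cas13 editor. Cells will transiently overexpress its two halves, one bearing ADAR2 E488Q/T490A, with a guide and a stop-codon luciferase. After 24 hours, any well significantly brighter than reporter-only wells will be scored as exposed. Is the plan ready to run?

The scoring equates a switched-off system with an absent one, although a strongly driven system can work appreciably while off. Deaminase abundance here corresponds to hormone dose or polymerase level. Unexposed wells will therefore be scored as lit.

Revise the plan first. Overexpressed hyperactive ADAR2 restores the reporter unguided, producing most dark background, while the guide contributes little. Set the threshold from foil-wrapped wells containing the complete editor, and include the deaminase half without guide. E488Q/T490A boosts dark as well as induced editing, so compare variants at matched expression before trimming spacers. Choose the highest light-to-dark ratio with adequate signal.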